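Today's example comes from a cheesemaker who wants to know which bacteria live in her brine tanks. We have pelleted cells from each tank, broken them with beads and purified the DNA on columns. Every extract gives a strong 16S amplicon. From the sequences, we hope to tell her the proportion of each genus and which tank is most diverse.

Strong amplicons cannot tell you whose cells stayed shut. In raw milk, even vigorous beating alone can lower Staphylococcus and Streptococcus shares and Shannon diversity, probably because some walls survive. So before beating, digest with lysozyme plus mutanolysin at 37 °C, then proteinase K at 55 °C, for 30 minutes each. Try gentle and hard beating on a whole-cell mock community containing both genera, Gram-negatives and Corynebacterium, and keep whichever best matches its known composition. Findings vary between labs, and brine is not milk, so check replicate pellets with and without digestion.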